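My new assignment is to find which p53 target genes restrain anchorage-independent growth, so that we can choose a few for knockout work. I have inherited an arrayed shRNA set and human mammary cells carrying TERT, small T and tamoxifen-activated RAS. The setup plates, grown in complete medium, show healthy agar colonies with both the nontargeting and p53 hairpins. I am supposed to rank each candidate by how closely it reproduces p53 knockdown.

I can't rank anything until those two references separate. Constant EGF, insulin and hydrocortisone may be letting the nontargeting cells grow despite p53, which would make real hits look inert. First I'll replate both references, washed, with RAS induced and those supplements absent from agar and overlay, then add them back on day 3. Because this has little testing behind it, I'll compare it with our existing schedule. I'll screen only once nontargeting wells are sparse and p53 knockdown wells are full, remembering that hits may also affect stress tolerance.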